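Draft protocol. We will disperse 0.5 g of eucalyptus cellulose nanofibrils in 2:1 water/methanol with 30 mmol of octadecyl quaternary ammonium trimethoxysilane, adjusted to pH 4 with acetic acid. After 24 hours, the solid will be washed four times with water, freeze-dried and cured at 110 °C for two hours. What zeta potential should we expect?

Comments. The draft purifies the product before fixing its coating. Washing cannot tell surplus reagent from reagent that has yet to attach, so it tends to remove both. Here it will strip nearly all the silane ahead of the oven. Expect a potential close to that of untreated fibrils, easily mistaken for insufficient curing.

At pH 4, condensation is probably too slow for this workup. A day at pH 8 gives wash-resistant cationic fibrils, along with some aggregates. Revise as follows.

1. Stir the silane in about 165 mL water at pH 8 for two hours.
2. Add the fibril suspension mixed with 67 mL methanol, and recheck the pH.
3. Stir for 24 hours unheated, then wash, dry and cure as drafted.
4. Confirm a positive potential after ethanol washing, against untreated fibrils.
5. Check by electron microscopy for particles around 10 µm.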